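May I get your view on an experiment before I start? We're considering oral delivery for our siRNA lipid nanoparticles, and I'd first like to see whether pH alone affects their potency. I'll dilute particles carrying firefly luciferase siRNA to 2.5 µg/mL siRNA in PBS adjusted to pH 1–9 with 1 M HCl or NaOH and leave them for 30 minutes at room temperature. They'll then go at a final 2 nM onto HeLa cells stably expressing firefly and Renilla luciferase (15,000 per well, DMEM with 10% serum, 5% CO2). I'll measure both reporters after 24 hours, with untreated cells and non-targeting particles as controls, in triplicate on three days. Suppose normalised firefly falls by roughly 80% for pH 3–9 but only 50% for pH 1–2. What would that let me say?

These particles work by shielding the siRNA, carrying it into cells and releasing it from endosomes once their ionisable lipid becomes protonated. Mild acidity is part of their normal operation, whereas strong acid could disrupt their structure, cause aggregation or damage the cargo. Your firefly-to-Renilla ratio reports how well that whole sequence still works, with Renilla accounting for cell number and general effects on expression.

I do wonder whether the acid or alkali going into the wells could affect the reporters itself, so let me work out the amount. At roughly 13,500 g/mol, 2.5 µg/mL siRNA is about 185 nM. Reaching 2 nM means a dilution of around 90-fold, or about 1 µL in a 100 µL well. The pH 1 sample contains roughly 0.1 M acid, so it adds a little over 1 mM to the medium. Standard DMEM has about 44 mM bicarbonate, plus some buffering from serum, and the extra CO2 equilibrates with the incubator. The lasting shift would be a few hundredths of a pH unit at most, and the pH 2 and pH 9 samples would do considerably less. Carryover can't account for your difference, and every preparation meets the cells at essentially the same pH.

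So, with non-targeting particles leaving the ratio unchanged and the pattern repeating across the three days, you could say that the particles retain their silencing activity at this dose after 30 minutes at pH 3–9 at room temperature, while pH 1–2 partly inactivates them. Remaining firefly expression rises from about 20% to 50%, and the damage persists after return to neutral medium. I'd report those percentages directly, since knockdown isn't proportional to active dose.

For oral delivery, that identifies acidity like that of a fasting human stomach as a liability in its own right, and gives you a good reason to try enteric protection or buffering.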